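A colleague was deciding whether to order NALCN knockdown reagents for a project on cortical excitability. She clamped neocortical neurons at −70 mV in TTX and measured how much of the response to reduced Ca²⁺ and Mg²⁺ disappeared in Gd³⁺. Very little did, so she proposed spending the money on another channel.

That result cannot exclude NALCN, because reduced divalents may also recruit an opposing outward current that Gd³⁺ blocks. Before deciding, she should record the Gd³⁺-sensitive response from −100 to −50 mV. If current divided by voltage plateaus near −100 mV, where interference appears smallest, she should multiply the −100 mV response by 0.7 to estimate the gain at rest. This rough figure assumes constant conductance and reversal at 0 mV. It is no upper limit, since hyperpolarization can reduce NALCN conductance in cell lines, and similar behavior here would make it too low.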